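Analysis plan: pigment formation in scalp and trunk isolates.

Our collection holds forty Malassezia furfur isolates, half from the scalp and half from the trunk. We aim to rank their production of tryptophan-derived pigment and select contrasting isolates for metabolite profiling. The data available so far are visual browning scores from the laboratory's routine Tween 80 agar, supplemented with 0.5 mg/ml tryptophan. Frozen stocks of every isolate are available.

Existing scores will not determine rank. Tween 80 agar can understate some strains at this dose, since carbon and inorganic sulfur supply matter alongside nitrogen. The frequency of misclassification is unknown.

The primary screen will use peptone-free mDixon, containing per litre 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Plates with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan will be held at 30 °C and photographed on days 4 and 8. Colonies and adjacent agar will be scored against tryptophan-free controls and uninoculated plates, before colour saturates.

Every pale isolate will be retested for ten days on glucose, salts and lipid agar containing sulfate, without peptone or ammonium. Any that brown will be classed as medium-dependent.

Shortlisted isolates will be followed in broth for a week, with output calculated as blank-corrected supernatant OD400 divided by culture OD600. A low designation will require comparable growth, pale colour on both bases and low target indoles by LC-MS. Conclusions will apply to culture only.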